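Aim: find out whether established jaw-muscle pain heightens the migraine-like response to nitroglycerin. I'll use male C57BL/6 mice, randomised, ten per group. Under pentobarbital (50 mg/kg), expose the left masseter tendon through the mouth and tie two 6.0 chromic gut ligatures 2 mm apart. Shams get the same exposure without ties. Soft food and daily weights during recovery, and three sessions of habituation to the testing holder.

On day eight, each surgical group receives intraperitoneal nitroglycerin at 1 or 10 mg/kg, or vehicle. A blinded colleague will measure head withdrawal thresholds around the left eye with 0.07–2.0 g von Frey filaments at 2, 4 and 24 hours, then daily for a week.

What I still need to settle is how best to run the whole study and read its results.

Ligation could itself lower periorbital thresholds, because sensitisation can spread between trigeminal divisions. However, the ligated vehicle group measures exactly that contribution, so it will not be mistaken for an enhanced drug response if nitroglycerin is compared with vehicle within each surgical group. It would defeat the comparison only if thresholds were already near 0.07 g, which is unlikely at a site outside the injured mandibular territory and is easily checked before injection.

A floor is more plausible after 10 mg/kg, which should sensitise shams strongly as well. Similar early thresholds at that dose would therefore not exclude enhancement. The low dose and the recovery period provide the room needed to detect it.

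The six-group design can be run as planned. Periorbital and masseter thresholds should be recorded before surgery and before injection on day eight, confirming established jaw pain, and the vehicle should match the nitroglycerin solvents. The main test is the surgery-by-drug interaction over time, using log thresholds. Enhancement would appear as a response to 1 mg/kg in ligated mice with little response in shams, or as slower recovery after 10 mg/kg, each relative to its own vehicle group. An equal downward offset under vehicle and nitroglycerin would indicate only ligation-induced tenderness.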